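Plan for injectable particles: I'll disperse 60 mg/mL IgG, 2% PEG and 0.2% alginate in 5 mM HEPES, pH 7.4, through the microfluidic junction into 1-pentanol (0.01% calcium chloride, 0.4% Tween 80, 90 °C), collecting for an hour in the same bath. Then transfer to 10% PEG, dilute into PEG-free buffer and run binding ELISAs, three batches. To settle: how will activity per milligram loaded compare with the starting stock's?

Solvent contact and dehydration are the first concerns, but neither need destroy IgG. Pentanol is only slightly soluble in water, Tween competes for the interface, and PEG precipitation is generally reversible. Rapid drying at room temperature can leave most of the protein folded, with damage largely confined to the surface.

The 90 °C bath changes that. IgG domains typically unfold between about 60 and 85 °C. Dry protein tolerates much higher temperatures, so the outcome depends on whether drying precedes heating. For a droplet of 50 µm radius, rough estimates give tens of milliseconds to heat through and several seconds to lose its water. Smaller droplets shorten both times without reversing their order, and dissolution of water provides little cooling. The antibody therefore sits above its melting temperature while hydrated, increasingly concentrated and exposed to alcohol, which lowers its stability further. Unfolding and irreversible aggregation can occur within seconds under these conditions. Up to an hour in the hot bath adds further damage, especially as the pentanol accumulates water. Transfer to PEG and dilution will not reverse it.

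Activity per milligram loaded should be far below the stock's in all three batches, probably near background, with much of the protein remaining as insoluble aggregate. Normalizing only to released protein could conceal that loss. The junction and bath should be run at about 20–25 °C, where substantial retention is plausible, with soluble recovery and monomer content measured alongside binding.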